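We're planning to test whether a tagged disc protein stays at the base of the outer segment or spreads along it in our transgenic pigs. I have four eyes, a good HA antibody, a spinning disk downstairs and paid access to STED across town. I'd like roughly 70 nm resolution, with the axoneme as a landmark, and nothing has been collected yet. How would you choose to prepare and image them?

I'd use U-ExM on cryosections and image on the spinning disk. Fourfold expansion gives roughly 60 to 75 nm lateral resolution and improves antibody access to tightly packed discs.

1. Open the eyes immediately, collecting at a consistent time of day because disc renewal is rhythmic. Fix matched regions in 4% PFA, some for 15 minutes and some for 3 hours followed by 24 hours in 2%. The long schedule preserves dog outer segments better and still expands fourfold, but needs checking in pig, as does HA brightness.
2. Cryoprotect in sucrose, freeze, and cut 15 to 20 µm sections along the photoreceptors. Optimize on one eye and bank the rest under both schedules.
3. Anchor overnight at 37°C in 1.4% formaldehyde and 2% acrylamide, gel, and denature at 95°C for 90 minutes.
4. Stain for HA, tubulin and rhodopsin, starting around 1:250. Rhodopsin shows the full outer segment, which extends beyond the visible axoneme. Compare its outline with unexpanded sections, since normal axonemes can hide broken or swollen outer segments. Include nontransgenic retina to define background.
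5. Expand in water, measure the expansion factor, and image on poly-lysine-coated glass with a 60x water objective of about NA 1.2.

Plot HA intensity from base to tip in intact cells, summarizing by animal. Stain unexpanded sections first, since they may already reveal the broad distribution, though poor antibody access can mimic basal restriction.

I'd pay for STED on thin, unexpanded sections if HA labeling doesn't survive expansion or the outer segments distort with both fixations. STED on the gels is worthwhile only if you need substantially better than 70 nm.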